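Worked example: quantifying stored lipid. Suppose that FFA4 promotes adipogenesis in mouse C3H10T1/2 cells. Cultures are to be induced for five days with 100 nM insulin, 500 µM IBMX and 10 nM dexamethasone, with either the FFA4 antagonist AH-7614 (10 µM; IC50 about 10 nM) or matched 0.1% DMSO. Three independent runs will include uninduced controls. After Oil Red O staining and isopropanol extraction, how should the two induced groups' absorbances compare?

I first want to know whether the blockade lasts. The dose is about 1,000 times the IC50. Even if serum bound a rough 90 to 99% of it, 100 to 1,000 nM would remain free, still 10 to 100 times the IC50. A millilitre contains 10 nmol of compound, vastly more than the receptors could bind, and losses over five days would have to be severe to end inhibition, particularly if it is replenished at medium changes.

Could that much compound suppress lipid independently of FFA4? It's possible, but the large multiple mostly reflects high potency, and a free concentration around or below 1 µM gives me no particular reason to expect toxicity. Such an effect would also lower staining, so it would affect attribution without reversing the prediction. Cell counts and an inactive structural analogue would check it.

Five days is early for full differentiation, but droplets should be appearing, and the uninduced wells will show the staining background.

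Given the premise, I expect lower absorbance, read near 500 to 520 nm, with AH-7614 than with DMSO. It will probably remain above the uninduced level, because the cocktail also drives adipogenesis through routes that don't require FFA4.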